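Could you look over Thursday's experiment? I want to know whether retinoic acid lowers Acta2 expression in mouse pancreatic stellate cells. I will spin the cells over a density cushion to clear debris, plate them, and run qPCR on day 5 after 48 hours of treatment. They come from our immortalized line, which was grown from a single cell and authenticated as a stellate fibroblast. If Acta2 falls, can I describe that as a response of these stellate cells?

Yes, you can. Attribution becomes a problem when a gradient is used to isolate primary stellate cells from digested mouse pancreas. Those cultures contain mesothelial cells from the organ's covering, which routine purity checks miss. They may settle at a similar density, or a few may carry over and multiply.

Both routes require mesothelium in the starting material. Your cells all descend from one fibroblast, and no pancreatic tissue enters the tube. The spin has no second population to collect, and five days of culture have none to expand.

Run it as an ordinary treatment experiment:

1. Clear the debris, wash the cells and seed equal numbers of viable cells per well.
2. On day 3, add retinoic acid or matched vehicle.
3. On day 5, extract RNA and measure Acta2 relative to your usual reference genes.
4. Compare treated and vehicle wells across your independent repeats.

Go ahead on Thursday, and report a fall in Acta2 as this stellate line's response to retinoic acid.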